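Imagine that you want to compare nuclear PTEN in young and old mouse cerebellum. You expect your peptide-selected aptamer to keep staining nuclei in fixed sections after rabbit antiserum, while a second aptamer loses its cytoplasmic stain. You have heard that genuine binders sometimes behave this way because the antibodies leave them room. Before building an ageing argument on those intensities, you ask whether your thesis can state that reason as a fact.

Start by keeping the aptamer and offering it peptide that the antibodies have already caught. Use protein A beads carrying immune or pre-immune antibodies, each with and without peptide. Wash, add aptamer, wash again, and quantify the eluate by real-time PCR. If peptide raises recovery only on immune beads, you may state as fact that the site stays free on captured peptide. Even about 15 residues can leave that much room.

For the sections, however, you should write "likely". Your two aptamers stain different compartments, so they are not directly comparable. Antibodies might not reach or saturate nuclear PTEN, or your aptamer might stain another nuclear protein. That last possibility would undermine your whole ageing argument.

So see whether excess recombinant PTEN reduces the stain, and whether the aptamer pulls down endogenous PTEN, with an unrelated aptamer controlling both. A cross-reactive probe could pass those tests, which makes knockout cerebellum the stronger evidence. Present the free site as the probable explanation, and validate the nuclear signal before interpreting any age difference.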